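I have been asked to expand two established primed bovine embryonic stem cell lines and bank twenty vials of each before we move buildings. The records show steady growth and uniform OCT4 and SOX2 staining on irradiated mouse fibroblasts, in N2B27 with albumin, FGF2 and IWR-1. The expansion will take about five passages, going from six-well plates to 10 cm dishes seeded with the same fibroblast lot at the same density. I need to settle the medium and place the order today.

Does everything in the old recipe still belong on the order? The ingredient I would sometimes question is IWR-1. It appears to counter WNT supplied by feeders, although that source is inferred rather than measured. Once established bovine lines are adapted to vitronectin with FGF2 and Activin A, they can keep OCT4 and SOX2 without it for at least four passages, unless WNT is deliberately activated. Labs report mixed results, so after such a move I would check our own lines, crossing IWR-1 withdrawal with 3 µM CHIR99021 for four to five passages.

But these dishes will hold the same fibroblasts at the same density. A larger dish removes none of the signals the cells receive now. On feeders, leaving out IWR-1 causes loss of both markers within four to five passages, which is just when I would be freezing. The usual recipe is right, and this job needs no withdrawal experiment.

1. I will order enough to keep making our present medium: N2B27 with 1% low-fatty-acid bovine serum albumin, 20 ng/mL FGF2 and 2.5 µM IWR-1.
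2. I will plate the irradiated fibroblasts the day before each split, scaling their number to the dish area.
3. I will split every three to four days at each line's customary ratio, adding 10 µM Y-27632 at seeding.
4. I will feed daily with complete medium and compare growth and colony appearance with the records.
5. At the last split, I will seed spare wells for OCT4 and SOX2 staining and set aside samples for karyotyping and mycoplasma testing.
6. I will freeze the cells by our standard procedure and release the bank once those checks pass.

The bank sheet will list the feeders together with the medium, so that whoever thaws these vials knows which conditions the recipe was meant for. IWR-1 goes on today's order.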